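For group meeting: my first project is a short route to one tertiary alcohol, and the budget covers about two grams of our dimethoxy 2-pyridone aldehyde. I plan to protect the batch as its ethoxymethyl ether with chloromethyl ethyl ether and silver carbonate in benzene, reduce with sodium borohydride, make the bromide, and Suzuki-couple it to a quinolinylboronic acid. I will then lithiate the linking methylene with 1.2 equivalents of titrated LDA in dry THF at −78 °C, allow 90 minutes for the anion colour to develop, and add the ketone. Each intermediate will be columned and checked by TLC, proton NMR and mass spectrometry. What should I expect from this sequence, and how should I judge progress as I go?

Two grams is about 11 mmol. If protection, reduction, bromination and coupling give plausible yields of 70, 90, 70 and 60 percent, we reach the lithiation with roughly 3 mmol, or about a gram. That allows several attempts at the addition, but no restart if the first step sends the whole batch astray.

A pyridone can alkylate on oxygen or nitrogen. Silver carbonate in benzene favours oxygen, but such a reactive chloride makes that less certain, and acid could later cleave the group or move it to nitrogen. Both isomers have the same mass, and their protecting-group methylene singlets may lie only a few tenths of a ppm apart, around 5.5. We could therefore pass every planned check while carrying an N-protected pyridone that behaves quite differently with LDA. Carbon shifts are much more decisive, at roughly 90 ppm for OCH₂O against 70 to 78 for NCH₂O.

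Borohydride should be uneventful. The electron-rich bromide may be fragile, but ordinary non-acidic bromination and prompt coupling should serve. A methylene between two heteroarenes should be several pKa units more acidic than diisopropylamine, so LDA is a reasonable base for the intended compound. At 0.5 mmol, our excess covers nearly 2 mg of water, well above what a few millilitres of dry THF contains. Colour proves little, since a few percent of a delocalised anion can look intense. Ketone enolisation and reversible addition may leave a modest yield with recovered starting material, and an unsymmetrical ketone will give diastereomers.

Before committing the batch, we will protect about 100 mg and locate that methylene carbon by HSQC, proceeding only with the confirmed O-isomer. We will repeat that measurement on the Suzuki product, after its exposure to bromination and heat. If the carbon is still near 90 ppm, we lithiate as planned and judge success by isolated alcohol, with the linking CH₂ replaced by a CH signal.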